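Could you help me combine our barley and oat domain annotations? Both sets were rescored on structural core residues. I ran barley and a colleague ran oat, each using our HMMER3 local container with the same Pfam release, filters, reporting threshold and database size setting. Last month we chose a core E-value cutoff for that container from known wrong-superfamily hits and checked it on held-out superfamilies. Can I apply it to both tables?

Yes, use your existing cutoff for both. Separate thresholds become necessary when rescored hits come from different search procedures. In particular, wrong hits from HMMER3 local tend to look more significant than those from HMMER2 glocal, and can need a cutoff hundreds of times stricter. Your barley and oat hits all came from one program under the very settings you calibrated, so that mismatch cannot arise. Concatenate the tables, keep a species column, filter once on core E-value, and record the container version with the results.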